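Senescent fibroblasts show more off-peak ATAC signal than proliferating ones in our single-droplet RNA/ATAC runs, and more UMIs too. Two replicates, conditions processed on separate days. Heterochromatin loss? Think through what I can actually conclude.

You can't conclude heterochromatin loss yet. It is plausible in senescence, but condition is confounded with day, so all you know is that the preparations differ. No batch correction can separate the two.

My first bet is nuclear quality. Senescent nuclei are large, low in lamin B1 and fragile, so identical lysis can damage their chromatin more. Daily differences in lysis or Tn5 per nucleus could do likewise. The extra UMIs aren't independent support, because larger cells contain more RNA, and retained cytoplasm, doublets or deeper sequencing also raise counts. Analysis is another suspect, since peaks called mainly from proliferating cells will count senescence-specific enhancers as background.

If RT and PCR share the droplet, also check whether the mix or programme differed between days. More magnesium or longer RT can raise both UMIs and off-peak signal, probably because leftover Tn5 reactivates and free adapters prime amplification.

Start with the data you have. Downsample to equal reads and nuclei, remove doublets and mitochondrial reads, call peaks in each condition and use their union. Compare against G1 proliferating cells, keeping replicates separate. Then ask where the excess falls, using published fibroblast lamina-associated and H3K9me3 domains. Uniform background also produces its largest relative gains in closed regions, so compare with proliferating data diluted with random fragments to the same off-peak fraction. Domain-specific gains beyond that, in otherwise good nuclei, would be encouraging. A signal resembling empty droplets points to ambient DNA.

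Next, run three independent cultures per condition, processed side by side with one master mix, ideally labelled and pooled before nuclear isolation. Include quiescent cells to separate arrest from senescence, and a separately over-lysed proliferating sample to show what damage looks like. Bulk ATAC with equal nuclear counts is a cheaper way to test whether the effect survives same-day processing. If the excess appears only after droplet RT-PCR, try 1 µM unamplifiable decoy duplex to soak up Tn5 and 0.5 µM 3′-blocked oligo complementary to the adapter, both final in the drop.

Stain intact sister cultures for H3K9me3, HP1 and lamin B1, and confirm senescence with EdU and p16 or p21. To claim loss, add spike-in normalised H3K9me3 CUT&RUN, since oncogene-induced senescence in particular can rearrange heterochromatin into foci.

For now, you could write: "Senescent preparations showed higher off-peak signal and UMI counts, although condition was confounded with processing day."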